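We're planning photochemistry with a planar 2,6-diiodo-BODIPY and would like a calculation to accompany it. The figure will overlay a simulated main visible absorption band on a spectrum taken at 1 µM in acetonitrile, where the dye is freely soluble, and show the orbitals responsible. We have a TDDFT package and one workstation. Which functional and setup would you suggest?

Aggregation often spoils such overlays, but it is unlikely for a freely soluble dye at that dilution.

Iodine on the core does make me ask whether the result relies on states that a good spectral fit leaves untested. It would in a simulation of intersystem crossing, where the strong spin–orbit partners are dark iodine lone-pair states, which B3LYP places over 1 eV too low. Your figure, though, shows only the main absorption band. That belongs to a bright ππ* singlet, and the lowest singlets are just what B3LYP describes well in this kind of dye. A hybrid with more exact exchange would tend to push the band farther to the blue.

Use B3LYP with a triple-zeta basis and an iodine pseudopotential. Optimise the ground state, compute the first few singlets with a continuum solvent, and broaden the lines. Plot the transition orbitals for the bright state, and report any shift that you apply to the overlay.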